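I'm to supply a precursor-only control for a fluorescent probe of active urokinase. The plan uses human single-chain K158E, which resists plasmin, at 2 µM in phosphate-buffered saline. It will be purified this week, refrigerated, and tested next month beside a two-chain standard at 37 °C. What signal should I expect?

The obvious worry is stray plasmin, but the mutation covers that. I'm less comfortable with the month in plain buffer. Biological material goes on changing in the cold, and the longer it waits, the less it matches its label. Neutrophils in chilled cattle blood start dying within hours, so an evening assay misrepresents the morning's cells.

My control could likewise become a mixture, although here the change adds signal. K158E can still be cut after residue 158, apparently by urokinase itself, and a month could leave around 2% active. The evidence is limited, but that would swamp any intrinsic activity, and I'd wrongly decide that the probe reacts with precursor.

I'll add 10 mM benzamidine straight after purification and dialysis. On the day, I'll remove it by size exclusion and test immediately, checking the aliquot's activity against a fresh-protein reading to see whether the protection held.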